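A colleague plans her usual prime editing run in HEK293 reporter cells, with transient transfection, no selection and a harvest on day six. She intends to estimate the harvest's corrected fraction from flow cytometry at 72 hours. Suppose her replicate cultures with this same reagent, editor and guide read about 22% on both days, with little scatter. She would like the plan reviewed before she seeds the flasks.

Only cells that take up an editor can be edited, so anything that holds them back lets their neighbors overtake them. That is how unselected HEK293 reporter cultures lose edited share after 72 hours, particularly with PEI, despite carrying a permanent correction.

The check is to compare replicates early and on harvest day, looking for a drop beyond their scatter. Her figures already supply that comparison for this exact workflow, and they agree. The early reading is a valid estimate here, and she should seed the flasks as planned.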